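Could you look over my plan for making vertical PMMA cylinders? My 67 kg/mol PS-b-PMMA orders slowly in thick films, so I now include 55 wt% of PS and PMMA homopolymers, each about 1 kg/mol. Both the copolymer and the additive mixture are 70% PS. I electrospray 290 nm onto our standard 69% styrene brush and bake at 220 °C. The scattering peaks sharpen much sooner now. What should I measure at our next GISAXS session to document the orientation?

Expect horizontal cylinders. Your brush suits neat copolymer, but abundant short chains probably accumulate at the substrate and favor covering it with the PS matrix and its homopolymer. Quicker ordering does nothing in itself to stand domains up.

Bring films ranging from low loading to 55%, and track the primary peak, q*, across them. A dominant in-plane peak near 0.87q* indicates cylinders lying down, although it resembles 15% swelling. Then image a cleaved edge down to the substrate, because this expectation rests on limited evidence. If you change brushes, screen them with the actual blend.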